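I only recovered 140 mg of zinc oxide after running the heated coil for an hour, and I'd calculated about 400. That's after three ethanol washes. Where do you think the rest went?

Most likely it went out with the washes, since fine zinc oxide stays suspended in ethanol. Check in this order:

- Add two volumes of heptane to any saved washings and spin. If solid appears, use heptane in each wash and spin longer.
- Add a little base to the clarified reaction liquor. Fresh precipitate suggests incomplete conversion, so check the base ratio, then slow the flow.
- Look for a white film in the coil. Dilute acetic acid removes it, and segmented flow limits it.

Also check the volume actually pumped, and subtract one residence time if your hour included start-up. Next run, keep every supernatant until you've weighed the product.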